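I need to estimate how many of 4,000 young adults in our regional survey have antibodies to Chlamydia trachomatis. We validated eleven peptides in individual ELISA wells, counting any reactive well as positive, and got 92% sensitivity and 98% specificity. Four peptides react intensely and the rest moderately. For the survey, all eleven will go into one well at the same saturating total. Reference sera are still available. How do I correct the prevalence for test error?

Use prevalence = (positive fraction + specificity − 1) / (sensitivity + specificity − 1), but first measure both accuracy figures for the well you will actually use.

Your 92% belongs to separate wells. Pooled peptides usually yield less signal than a person's best peptide, even with surplus antigen, probably because two-armed binding becomes rarer. Moderate peptides can lose twenty points of sensitivity or more, so borrowing 92% would probably understate prevalence.

1. Make a pool of the four intense peptides, each at a quarter of the total.
2. Test it and any larger pools alongside individual wells, using identical reference sera and detection reagents. Include weak reactors and subtract each serum's no-peptide reading. Even small pools behave inconsistently across labs, so none is exempt.
3. Give every pool its own cutoff at 98% specificity.
4. Admit a moderate peptide only when it brings a net gain in positives.
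5. Measure the chosen pool's accuracy on independent sera, beside separate wells and the best single peptide.

Put those new figures into the formula and carry their uncertainty into the confidence interval.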